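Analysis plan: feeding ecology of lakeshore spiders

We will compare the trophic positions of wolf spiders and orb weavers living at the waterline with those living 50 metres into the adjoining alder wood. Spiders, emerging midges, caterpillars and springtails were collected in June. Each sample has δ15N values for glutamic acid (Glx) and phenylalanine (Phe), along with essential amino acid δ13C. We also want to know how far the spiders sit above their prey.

Spider trophic position will be calculated with a separate term for the spider's own step:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

Spiders apparently increase Glx−Phe by about 1.9‰, whereas lower consumers add about 7.6‰. The conventional equation would therefore place them about 0.75 too low, almost level with their food.

The baseline will be β_mix = 3.4 × f − 8.4 × (1 − f). We will estimate f, the algal share of protein, for each sample from the carbon data, treating litter as terrestrial. Prey will receive TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, without being fixed at 2.

Intervals will incorporate error in f, the measurements and all constants. Because the 1.89‰ value has limited support, especially for web builders, we will subtract the lowest prey's Glx−Phe from the spiders' within each energy channel. This gives a noisy upper bound on spider enrichment. Revising the constant would change the distance between spiders and prey, but leave the contrast between shore and woodland spiders intact.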